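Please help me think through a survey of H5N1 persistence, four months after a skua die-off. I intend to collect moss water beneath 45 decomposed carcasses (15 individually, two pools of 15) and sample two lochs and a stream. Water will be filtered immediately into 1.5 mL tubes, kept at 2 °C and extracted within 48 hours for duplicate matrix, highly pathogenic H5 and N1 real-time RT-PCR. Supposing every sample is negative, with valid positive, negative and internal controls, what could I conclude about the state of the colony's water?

My first question is whether water could test negative yet still infect a bird. With ordinary extraction volumes, I would roughly estimate a detection limit of hundreds to a thousand genome copies per millilitre, up to fifteenfold higher for a single contributor to a pool. But even fresh influenza typically has hundreds or more copies per infectious unit, and after four months outdoors that ratio should be much larger, because infectivity decays faster than short RNA targets. Any appreciable infectious load should therefore be detectable. Traces could escape, especially in the lochs, but water directly beneath carcasses is where I would expect the most virus.

I also wonder about filtration, since internal controls added afterwards would not reveal losses there. Free virions, about 100 nm across, largely pass ordinary low-binding filters, although particle-bound virus may be retained. Hiding heavy contamination would require near-complete removal from every sample, which seems unlikely, and spiking one sample before filtering would check recovery. Two days at 2 °C should cost little RNA.

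I would conclude that there was no detectable H5N1 RNA in the sampled water, even beneath carcasses, and that the colony's water is unlikely to be an important continuing source of infection at four months. I would report the detection limit, noting that the pools and the three open-water sites give weaker assurance. The result would not establish when the virus disappeared, or whether it remains in carcass tissue, feathers, sediment or living birds.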